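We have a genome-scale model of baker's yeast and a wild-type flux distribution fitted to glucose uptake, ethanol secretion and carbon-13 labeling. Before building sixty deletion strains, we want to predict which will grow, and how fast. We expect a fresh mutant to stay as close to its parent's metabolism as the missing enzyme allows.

Begin with where a flux gets its numerical value. Reaction i makes metabolite m at the rate Sₘᵢvᵢ, its coefficient times its flux. Only this product is physical. If the modeler multiplies the reaction's coefficients by θ, its flux becomes vᵢ/θ.

Now measure the distance from the wild type w as MOMA does, using Σ|vᵢ − wᵢ| or Σ(vᵢ − wᵢ)². That reaction's term is divided by θ or θ². Notation therefore decides which detours are cheap, and chemically identical models can disagree even about lethality.

In the product, however, θ cancels: (θSₘᵢ)(vᵢ/θ) = Sₘᵢvᵢ. Building the distance from such products gives Minimization of Metabolites Balance (MiMBl).

1. Split reversible reactions into nonnegative forward and backward parts, in both S and w, so that production can be counted.
2. Define the turnover of each intracellular metabolite, cofactors included, as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.
3. Write each deviation as tₘ(v) − pₘ + nₘ = tₘ(w), with pₘ, nₘ ≥ 0. Minimize Σₘ(pₘ + nₘ) under Sv = 0, the flux bounds, and zero flux through deleted reactions.
4. Several flux patterns may share these turnovers. Fix the optimal distance and minimize Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero wᵢ. Here θ cancels again, but new routes go uncounted, so this only breaks ties.
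5. Take the biomass flux as growth.

The derivation supplies its own test. Multiply a few internal reactions by ten and divide their bounds and reference fluxes by ten. Growth and distance should not move.

Also look for reactions running both ways at once, which fakes turnover, and forbid this with binary direction variables if needed. Minimize and maximize growth at the optimal distance to see whether it is unique, and repeat with equally well-fitting references, which can change many predictions. The algebra proves scale independence, but evidence of accuracy is thin, so compare the predictions with your first strains.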